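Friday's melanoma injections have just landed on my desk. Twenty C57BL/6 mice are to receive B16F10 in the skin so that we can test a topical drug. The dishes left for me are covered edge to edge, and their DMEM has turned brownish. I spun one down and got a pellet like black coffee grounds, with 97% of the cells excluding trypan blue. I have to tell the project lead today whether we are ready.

Saying yes would mistake living cells for cells that grow good tumors. These are overgrown, and blackened B16F10 tends to give small or absent tumors however well it scores with trypan blue. I want a gray or white pellet, even from a melanoma.

I will move the date, discard these dishes, and thaw new cells. I will split first at 50–60% confluence and stay under 80% for all three to five passages, adding dishes to reach my numbers. If any pellet comes down black, I will start again.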